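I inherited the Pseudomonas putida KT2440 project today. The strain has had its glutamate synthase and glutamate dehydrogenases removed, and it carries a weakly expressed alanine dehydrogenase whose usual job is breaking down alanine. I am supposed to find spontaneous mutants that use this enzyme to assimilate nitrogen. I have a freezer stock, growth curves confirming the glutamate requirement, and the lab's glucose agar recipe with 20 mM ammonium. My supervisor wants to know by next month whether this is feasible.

I must put an ammonium series into the very first plating. I will try 20, 60, 150 and 300 mM, adjusting the top to whatever the wild type tolerates. Our recipe was written for cells with efficient assimilation, and a catabolic enzyme in reverse may need several times as much. If I merely leave out glutamate, I could mistake starving mutants for absent ones.

I will spread about 10⁷ washed cells per plate, keep them at 30°C for at least eight days, and pick colonies throughout. If nothing appears, any remaining room to raise ammonium gets used before I try more cells or serial passage.

High ammonium might also let the parent divide a little and acquire mutations on the agar. That is only an inference, but it makes me distrust feasibility estimates based on multiplied mutation frequencies. I will include osmotically matched plates to check for a simple salt effect.

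Afterwards I need sequences with read depth, single and combined reconstructions, and growth rates across the series beside the wild type. Reselecting without alanine dehydrogenase will test the route. Any negative answer to my supervisor will name the concentrations tried.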